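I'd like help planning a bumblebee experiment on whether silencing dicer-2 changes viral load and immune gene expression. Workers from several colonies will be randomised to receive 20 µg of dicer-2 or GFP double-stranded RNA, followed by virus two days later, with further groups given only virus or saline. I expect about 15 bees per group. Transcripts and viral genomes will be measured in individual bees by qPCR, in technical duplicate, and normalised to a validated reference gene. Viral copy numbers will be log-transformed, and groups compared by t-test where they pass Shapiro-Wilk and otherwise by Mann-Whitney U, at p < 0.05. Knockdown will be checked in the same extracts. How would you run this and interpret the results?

Let's start with what the injection itself does. In bumblebees, double-stranded RNA can stimulate antiviral defences regardless of sequence, and 20 µg is a substantial dose. That could distort a comparison with virus-only bees, but our GFP group receives the same stimulus, so the design already handles it.

Next, we're using RNA interference to silence part of its own machinery, and both dsRNA and infection can induce dicer-2. Existing Dicer-2 can process the injected RNA, so knockdown is feasible, although it may be partial and protein may lag behind transcript. This mainly limits what a negative result means. We'll place the qPCR primers outside the dsRNA fragment so that carried-over material cannot mask the knockdown.

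We can therefore run this as planned, with colonies balanced across groups, dsRNAs of similar length and a fixed harvest time while viral load is still rising. A few extra bees sampled on day two would show the knockdown at challenge. Our main comparison is dicer-2 versus GFP dsRNA, using the planned tests. GFP versus virus-only shows the effect of the dsRNA injection, and virus-only versus saline shows the response to infection. With 15 bees per group, we can detect differences of roughly one standard deviation. Confirmed knockdown with higher viral load would support an antiviral role for Dicer-2, while accompanying immune gene changes could reflect either Dicer-2 or the extra virus. Unchanged load would mean that this degree of knockdown had no detectable effect, without showing that Dicer-2 is dispensable.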